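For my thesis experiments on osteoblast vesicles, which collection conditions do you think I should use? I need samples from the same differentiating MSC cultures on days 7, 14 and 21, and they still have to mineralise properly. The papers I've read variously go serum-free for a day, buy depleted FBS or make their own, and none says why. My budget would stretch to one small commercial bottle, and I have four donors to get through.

I'd differentiate in normal FBS and go serum-free for just the 24 hours ending on days 7, 14 and 21. Confluent cultures usually tolerate this, and it avoids the residual particles in depleted serum. Wash three times, keep the ascorbate and dexamethasone, and omit β-glycerophosphate during collection, because calcium phosphate particles can be counted as vesicles. Return to complete osteogenic medium afterwards.

Pilot one donor against uninterrupted cultures, comparing viability, day 7 alkaline phosphatase and day 21 Alizarin Red. Coat with collagen and wash gently, as older layers peel.

If mineralisation suffers, buy the bottle and use 2 to 5% during collections only, so 50 mL makes at least a litre. Homemade serum (diluted, 100,000 g, 18 hours) suits larger volumes. Precipitating with 10% PEG 6000 needs no ultracentrifuge, but repeat the pilot, as residual PEG's effects are uncertain. Avoid 100 kDa ultrafiltration, which strips most serum protein, including growth factors. Use one method and serum lot throughout, with a cell-free medium blank.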